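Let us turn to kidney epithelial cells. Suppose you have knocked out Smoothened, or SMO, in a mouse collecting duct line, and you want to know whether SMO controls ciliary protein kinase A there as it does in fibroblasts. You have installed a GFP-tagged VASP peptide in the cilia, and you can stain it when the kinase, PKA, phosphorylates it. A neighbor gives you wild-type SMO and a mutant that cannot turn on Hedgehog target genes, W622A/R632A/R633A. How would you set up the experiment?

A fall in ciliary phospho-VASP can occur without any Hedgehog transcription. In fibroblasts, your neighbor's mutant, called WRR, brings the signal down while leaving Gli1 uninduced. So imagine using it as your only negative control. Both constructs might give dim cilia, and you would wrongly dismiss the effect as an artifact.

Begin instead with four lines: null, wild type, WRR and A635S. That last change puts a serine into SMO's pseudosubstrate, the idea being that PKA will phosphorylate it and let go. It loses Gli1 induction and also suppresses less well, although you should not assume it matches the null. Make sure the constructs reach similar levels in cilia, because surplus protein can cover up a weakness.

Next, add the agonist SAG at 100 nanomolar for 24 hours, and measure Gli1 mRNA in duplicate cultures. Give the cells for staining 100 nanomolar forskolin for 15 minutes. Tune that dose until the response is intermediate, and show that the PKA inhibitor H89 prevents it.

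Now make sum projections and outline the cilia using GFP. Expand each outline by about ten pixels. In both channels, take the mean of that outer ring away from the ciliary mean, then divide phospho-VASP by GFP. Compare the averages of biological replicates.

Does a mutant still suppress? Then ask whether Gαi/o is responsible, using 100 nanograms per milliliter of pertussis toxin for 16 hours. Confirm that it stops suppression by a ciliary receptor such as SSTR3. In fibroblasts, you would expect WRR suppression to survive this, for reasons that remain unsettled.

Last, report both outcomes, whether or not they agree. Varying SAG might reveal a subtle defect, but that is untested for WRR.

Remember that these expectations rest on limited work with tagged, inducible SMO, and results elsewhere are mixed. Your four lines are how you find out whether they apply to kidney cells.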